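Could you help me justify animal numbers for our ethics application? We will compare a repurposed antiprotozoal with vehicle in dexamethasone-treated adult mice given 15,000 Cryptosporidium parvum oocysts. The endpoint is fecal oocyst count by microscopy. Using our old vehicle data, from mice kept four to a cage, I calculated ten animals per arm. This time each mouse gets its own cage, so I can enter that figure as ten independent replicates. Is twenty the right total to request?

Your calculation describes mice living in fours, so keep that arrangement. Alone, these animals can develop much weaker infections: a little over half may shed detectably, and output can be several times to tens of times lower. With so little for the drug to reduce, you could lose more power than independence buys.

1. House four per cage in both arms throughout. Pairs may not behave the same way.

2. Randomize whole cages. Order one shipment or block by shipment, since gut microbiota vary between lots.

3. Take shedding and variance from your old controls if conditions match, or from a pilot in the intended housing. Without such data, assume 90–95% will shed.

4. Multiply the independent sample size by 1 + (m − 1)ρ, where m is mice per cage and ρ is the within-cage correlation. For ρ of 0.1, 0.3 and 0.5, your ten becomes 13, 19 and 25, or four, five and seven cages per arm. If 0.3 is plausible, start from 40 mice in total, check power for that few cages, and add cages as needed.

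5. Mark every mouse and sample it repeatedly, directly or during ten minutes in a clean beaker. Cagemates can differ enormously.

6. Average each animal's counts over time, retaining nonshedders. Analyze log(mean + 1) using cage means or a random cage effect.

7. Before judging efficacy, confirm that controls shed as often and as heavily as planned. Check some slides, including negatives, against quantitative PCR or flow cytometry. Report housing, separations and deaths.

If isolation is unavoidable, plan on 55–60% shedding, and also test power at 40% with much lower counts. The housing effect rests on limited evidence from one laboratory, and its cause and influence on drug response are unknown. Individual cages remain reasonable if your own pilot controls shed reliably in them.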